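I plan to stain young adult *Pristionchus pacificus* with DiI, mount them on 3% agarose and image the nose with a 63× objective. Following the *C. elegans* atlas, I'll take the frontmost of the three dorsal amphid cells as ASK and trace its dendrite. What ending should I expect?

Best answer: You're naming a cell by a staining rule established in another animal. Outside the setting where it was tested, a marker can turn up on unexpected cells. Cancer labs meet this when they discard everything carrying the white-cell marker CD45 and lose some tumour cells, which probably picked it up from white-cell vesicles.

In your worm, the putative ADF fills and ASI doesn't. The row looks familiar, but most likely reads ADF, ASK, ADL, so you could mistake a normal ADF for a strangely shaped ASK.

Expect two cilia on a bulbous base roughly 14 µm behind the nose tip, although tight bundling could make them look single. Before naming anything, find ADL, whose axon alone bypasses the amphid commissure and enters the nerve ring laterally. It should be the rear cell, and you can count forward from there.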